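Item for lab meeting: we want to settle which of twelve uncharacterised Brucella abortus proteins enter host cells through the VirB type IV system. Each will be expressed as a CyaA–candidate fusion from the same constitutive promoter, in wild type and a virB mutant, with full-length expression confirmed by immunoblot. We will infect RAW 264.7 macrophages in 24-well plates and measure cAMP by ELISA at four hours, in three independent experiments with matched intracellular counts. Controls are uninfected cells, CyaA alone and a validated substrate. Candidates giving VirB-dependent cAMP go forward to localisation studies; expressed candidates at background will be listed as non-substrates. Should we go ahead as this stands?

Let's start with what has to happen for us to see cAMP. The fusion must be made, recognised by VirB, carried across the bacterial envelope and vacuolar membrane, and end up with an active cyclase facing host calmodulin.

For positives, we are well covered. CyaA is essentially inactive inside bacteria, and release by lysis or another route should show up with CyaA alone or in the virB mutant. Poor survival of that mutant could fake VirB dependence, but we are sampling early with matched intracellular counts. Uninfected cells give the baseline, and the validated substrate tells us whether the system is working by four hours.

Now take a real substrate that gives background. The immunoblot shows that its fusion exists in the bacterium, but says nothing about the later steps. With CyaA at the N terminus, we leave free the C-terminal signal that many type IV substrates use. We cannot assume all twelve work that way, however, and as far as we recall some Brucella substrates depend on N-terminal sequences. A bulky cyclase there could mask a targeting signal or chaperone-binding site, or prevent a signal peptide from directing the protein to the periplasm. A fusion could also be delivered too late or too sparsely, or be degraded on arrival. Our positive control only shows that its own fusion escapes these problems, and three repeats would reproduce the same false negative each time.

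So the experiment supports its positive calls, but the non-substrate list carries a real risk of discarding true effectors. We should run the screen and advance the VirB-dependent hits, while changing the rule for the rest to “translocation not detected with this fusion at four hours”. Since we want to resolve all twelve, we should retest those negatives with CyaA at the other end, recognising that even a second negative would fall short of proving that the native protein stays inside.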